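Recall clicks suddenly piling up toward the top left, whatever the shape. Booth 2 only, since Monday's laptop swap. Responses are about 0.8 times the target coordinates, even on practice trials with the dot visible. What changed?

The new laptop almost certainly has display scaling at 125%. Since 1/1.25 is 0.8, drawing in physical pixels while logging clicks in scaled pixels would shrink responses toward the top left origin.

Set scaling to 100% (in Windows, under Settings, System, Display), sign out and back in, then click visible dots at the centre and corners. If scaling was already 100%, check for a resolution mismatch with the script, such as 1536 versus 1920 pixels wide.

Monday's and later data are probably recoverable. Regress practice clicks on target positions, and if both axes give slopes of 0.8 and intercepts near zero, multiply responses by 1.25, keeping the originals. Flag sessions where participants saw misplaced markers or feedback, and check that stimulus size matched the other booths.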